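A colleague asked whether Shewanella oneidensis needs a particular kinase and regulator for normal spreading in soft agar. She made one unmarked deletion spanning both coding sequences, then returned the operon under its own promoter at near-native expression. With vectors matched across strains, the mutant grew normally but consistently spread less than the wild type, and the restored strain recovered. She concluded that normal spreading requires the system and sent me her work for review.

Rejecting this conclusion as a leftover-partner effect would be a mistake. That concern arises when a kinase or regulator is deleted alone, leaving the other protein free to cause a defect of its own. Her deletion removed both coding sequences, so neither protein remains to misbehave.

The ordinary comparison of mutant, wild type and complemented strain therefore answers her question. Removing the system impairs spreading, and returning it repairs the defect. I recommended reporting the difference with its confidence interval and keeping her conclusion for the conditions she tested.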